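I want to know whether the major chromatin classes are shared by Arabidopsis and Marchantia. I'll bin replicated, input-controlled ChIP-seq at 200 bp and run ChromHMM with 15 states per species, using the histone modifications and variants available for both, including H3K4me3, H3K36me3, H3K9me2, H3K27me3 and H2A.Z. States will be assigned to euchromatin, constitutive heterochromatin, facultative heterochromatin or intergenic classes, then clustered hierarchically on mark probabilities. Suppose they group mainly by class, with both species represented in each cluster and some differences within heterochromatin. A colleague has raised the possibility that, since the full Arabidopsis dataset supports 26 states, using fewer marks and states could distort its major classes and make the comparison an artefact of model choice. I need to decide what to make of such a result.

The number of states sets how finely ChromHMM divides the combinations of marks. Going from 26 to 15 should mostly merge close relatives, such as several kinds of transcribed gene body. My question concerns four broad classes, so 15 states still leaves several for each.

For my colleague's concern to change the answer, the reduced model would have to lose the marks that distinguish those classes or have too few states to keep them apart. Neither applies. H3K4me3 and H3K36me3 identify active euchromatin, H3K9me2 identifies constitutive heterochromatin, and H3K27me3, often with H2A.Z in Arabidopsis, identifies facultative heterochromatin. Intergenic states are largely recognised by low levels of these marks and by their position. These are among the strongest contrasts in the data, and the model will capture them well before it spends states on subtler distinctions.

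Using the same marks in both species is also what makes the probabilities comparable, since marks measured only in Arabidopsis would have no counterpart to cluster against. Choosing 15 states for each does not force the states to resemble one another. The models are fitted separately, so if Marchantia combined its marks in fundamentally different ways, its states would tend to form their own branches. Mixed clusters mean that similar combinations were recovered from both genomes.

The smaller model does cost fine detail, so I won't claim that every Arabidopsis substate has a Marchantia equivalent. I can describe the heterochromatin differences directly from the marks involved, and they are compatible with a shared overall organisation.

I would take the result as good evidence that Arabidopsis and Marchantia share the major chromatin classes, as defined by these marks, with some divergence within heterochromatin. The 15-state comparison suits the question, and I'll report it on that basis.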